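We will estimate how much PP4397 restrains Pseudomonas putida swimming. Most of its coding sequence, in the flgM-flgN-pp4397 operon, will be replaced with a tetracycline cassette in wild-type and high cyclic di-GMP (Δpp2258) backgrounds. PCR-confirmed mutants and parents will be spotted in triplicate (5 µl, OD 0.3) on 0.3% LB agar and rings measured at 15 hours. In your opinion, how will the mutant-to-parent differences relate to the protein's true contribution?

Let's sketch the operon: flgM, then flgN, then pp4397. Cassette replacement works most cleanly on a stand-alone gene, because it assumes that the neighbours won't notice. Here the neighbours matter, since FlgM controls the flagellar sigma factor and FlgN is an export chaperone. Classical polarity, however, acts downstream, and our gene comes last. Both flagellar genes are transcribed and translated before the cassette is reached, provided that our junction leaves flgN intact.

Could we still disturb them? A new 3′ end might alter transcript stability, or a cassette promoter might fire backwards. Either would need to shift FlgM or FlgN enough to change flagellar assembly, which is possible but unlikely. We would also expect such damage to show in both backgrounds, whereas releasing a cyclic di-GMP brake should matter mainly in Δpp2258.

The soft agar assay, worked out largely on enteric bacteria, relies on cells growing, swimming and following gradients that they create. P. putida does all three, and losing a motor regulator should barely alter growth. We just need the rings to stay clear of each other and the plate edge at 15 hours.

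So we should expect each mutant-to-parent difference to be a fair estimate of PP4397's contribution to soft agar spreading in that background. We will probably see little change in the wild type and a clear gain in Δpp2258. Any deficit remaining against the wild type would point to other cyclic di-GMP effects. Complementation would be sensible confirmation, but the design stands.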